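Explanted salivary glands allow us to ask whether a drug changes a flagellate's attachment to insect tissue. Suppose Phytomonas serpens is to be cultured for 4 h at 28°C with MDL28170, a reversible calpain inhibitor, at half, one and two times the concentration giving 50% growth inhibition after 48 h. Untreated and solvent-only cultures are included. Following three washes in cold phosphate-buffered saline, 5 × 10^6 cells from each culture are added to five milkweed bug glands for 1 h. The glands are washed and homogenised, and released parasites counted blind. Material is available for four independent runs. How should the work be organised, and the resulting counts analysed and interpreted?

What I would actually count is recognisable parasites left on a gland after washing. If the drug had no effect on attachment, could that number still fall?

It could if pretreatment killed cells. However, halving growth over 48 hours requires only modest slowing across several divisions, and does not imply killing within four hours, even at twice that concentration. To mimic a halving of binding, roughly half the added cells would have to be dead or incapacitated. I think that unlikely, and checking motility and dye exclusion when counting the washed cells would readily reveal it.

The opposite concern is that a reversible inhibitor leaves during washing and the drug-free binding hour, hiding an effect. Enzyme activity may well recover, but surface changes accumulated over four hours need not reverse as quickly. Washing also keeps the drug from acting on the gland. I therefore see a valid test of the lasting effects of pretreatment, although a flat result would not exclude a need for the enzyme during attachment itself.

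I would proceed with all five conditions in each of four independent runs, matching solvent across drug and vehicle cultures, allocating glands randomly and adding 5 × 10^6 live cells in equal volumes. The five glands share one parasite suspension, so I would reduce them to one value of parasites per gland for each condition and run, giving n = 4. I would analyse log counts with run as a block, compare each dose with solvent using Dunnett's adjustment, test for a dose trend and report percentages of solvent binding with confidence intervals. Untreated versus solvent shows any vehicle effect. A dose-related fall with preserved viability would mean that MDL28170 pretreatment reduces attachment, although it would not by itself identify a calpain as the target.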